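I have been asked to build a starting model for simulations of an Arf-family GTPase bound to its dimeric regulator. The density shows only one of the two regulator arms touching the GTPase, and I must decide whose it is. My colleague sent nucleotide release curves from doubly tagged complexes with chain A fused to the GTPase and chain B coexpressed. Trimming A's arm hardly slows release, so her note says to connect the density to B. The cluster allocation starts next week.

Before connecting anything, I need a mass measurement of the trimmed-A complex under the conditions of those curves. I will request size exclusion with multiangle light scattering in her assay buffer, at her assay temperature, for that sample, wild type, trimmed B and the double truncation. I want one species of the predicted mass, with no free regulator dimer or roughly double-sized assembly.

Her purification tells me only what was captured. If A's arm anchors the complex through the GTPase, trimming it could shed B without touching the dimer interface. B would pair with itself, and those fully armed dimers might supply the release she saw. I could spend the entire allocation simulating the wrong contact.

If trimmed A stays whole and active, its arm is dispensable and B is a defensible choice. If it separates while trimmed B stays whole and active, A's arm is sufficient, and I will build that. If both separate, I must carry both models forward.

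I would still only be guessing that escaped dimers explain her curve. Adding wild-type dimer stepwise to the double truncation would show whether they can.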